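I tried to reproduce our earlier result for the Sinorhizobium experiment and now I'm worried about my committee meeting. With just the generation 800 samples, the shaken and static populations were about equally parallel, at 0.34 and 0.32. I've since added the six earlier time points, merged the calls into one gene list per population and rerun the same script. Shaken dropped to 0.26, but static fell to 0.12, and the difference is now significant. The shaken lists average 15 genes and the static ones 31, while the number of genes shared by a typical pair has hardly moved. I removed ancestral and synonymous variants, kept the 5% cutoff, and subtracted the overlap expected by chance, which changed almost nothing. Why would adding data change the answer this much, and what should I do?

The drop almost certainly comes from merging the time points, which changed what you measure from genes mutated at generation 800 to genes ever seen mutated. That includes transient mutations seen in just one sample, which are mostly private to one population and dilute the overlap. Assuming a Dice score, a typical pair shares about four genes in both treatments, but you now divide by 31 for static and 15 for shaken. Chance correction barely helps because random overlap among thousands of genes is tiny, and frequency cutoffs admit anything that briefly exceeds them. Your original result still stands.

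What remains to explain is why static cultures have so many extra genes:

- Most likely, they carry more short-lived lineages, as spatial structure can slow sweeps and sustain diversity. These would be a result worth reporting.
- Some earlier static samples may be noisier. Look for calls near 5% concentrated in one batch or in shallow libraries, inspect their reads, and tighten the read support and strand filters for all samples.
- One or two mutator populations could inflate the average. Check individual list lengths, and if any stand out, show the results with and without them.

The most direct test is to rebuild the merged lists using only mutations detected at two or more time points in the same population. Filter before collapsing to genes, so separate transients in one gene don't mimic persistence. If static loses more genes and the gap shrinks towards zero, transients probably explain it. Mutations first seen at generation 800 had no chance to persist, so check whether restoring the high-frequency ones matters. Also plot similarity at each time point separately, alongside gene counts. If the treatments separate early and then converge, there is a difference in timing.

For the committee, keep generation 800 as the main comparison and show the merged results with and without transients, basing claims about lasting change on the filtered lists. Add the time course, with Bray-Curtis similarity on per-gene frequencies so that rare variants count for less. Test significance by permuting treatment labels among whole populations, since pairs sharing a population aren't independent. If time is short, show both existing analyses with their shared and total gene counts. You can say that the treatments end up similarly parallel, while static populations show more mutated genes along the way.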